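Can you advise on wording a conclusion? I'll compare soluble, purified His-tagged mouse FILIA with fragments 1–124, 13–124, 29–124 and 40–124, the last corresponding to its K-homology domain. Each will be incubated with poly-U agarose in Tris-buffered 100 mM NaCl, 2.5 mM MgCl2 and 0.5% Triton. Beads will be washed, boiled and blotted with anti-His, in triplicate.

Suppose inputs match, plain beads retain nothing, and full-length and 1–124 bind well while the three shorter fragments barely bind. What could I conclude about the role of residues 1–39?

Matched inputs and empty control beads would mean that the differences reflect retention on poly-U. Binding by 1–124 shows that the rest of the protein is dispensable, while the weak binding of 40–124 shows that the KH domain alone is insufficient under these conditions. The most informative step is from 1–124 to 13–124, because removing just twelve residues loses most of the binding.

Could the truncations simply have wrecked the KH fold? The fragments are soluble and all retain the complete domain, with 13–124 keeping another 27 residues ahead of it, so gross damage from cutting into the domain is unlikely. The extension might contact RNA, stabilise a binding conformation or support dimerisation, but a statement that it is required holds in each case. Because all three shorter fragments lack residues 1–12, the series does not separately establish a role for 13–39, and it does not test whether the extension binds RNA alone.

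You could write: “The N-terminal extension of FILIA (residues 1–39) is required for efficient poly-U binding in vitro. Residues 1–124 are sufficient for binding, whereas the KH domain alone binds poorly, and deleting the first twelve residues is enough to largely abolish the interaction.”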